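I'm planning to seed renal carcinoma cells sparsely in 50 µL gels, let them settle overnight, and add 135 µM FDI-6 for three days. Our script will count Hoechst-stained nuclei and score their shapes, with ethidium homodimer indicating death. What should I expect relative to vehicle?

Your script sees a cell only while one marker survives treatment. Whenever a perturbation strips away such a marker, the sample shifts toward the least changed cells. Certain mutant brain immune cells, for example, lose much of their identifying surface protein, for no established reason, and can fall outside routine sorting gates.

With Hoechst as your gate, expect missed cells to masquerade as cell loss, and shape scores to understate the harm. Fragments counted separately will pull the total back up.

Specifically, this dose can leave roughly half the cells without a visible nucleus, and ethidium may stay largely negative. Why is unresolved. Add 2 µM calcein-AM for 30 minutes and have the script find bodies first, including ethidium-positive ones. Then report undetectable and fragmented nuclei as results in their own right.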